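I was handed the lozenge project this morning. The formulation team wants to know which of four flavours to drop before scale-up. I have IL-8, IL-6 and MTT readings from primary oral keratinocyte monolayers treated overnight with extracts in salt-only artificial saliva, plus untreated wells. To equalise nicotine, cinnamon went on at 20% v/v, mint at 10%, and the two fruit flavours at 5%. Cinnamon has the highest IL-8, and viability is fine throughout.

I can't rank these yet, because cinnamon also got the most saliva. Even without proteins, 5–20% saliva can push IL-8 up dose-dependently in these monolayers, as far as about 15-fold, without touching MTT. That size rests on little evidence, so I can't borrow it as a correction factor.

What I need first is blank saliva at 1, 2.5, 5, 10 and 20%, with our medium and timing. I'll read both cytokines neat, 1:5 and 1:25, divide each blank by medium alone, and take the highest percentage inside a tolerance set beforehand from control scatter.

Would saliva with mucin and enzymes rescue us? It can raise IL-8 too, while lowering IL-6, so I have to pick recipe, percentage and model together. If nothing passes, I'll extract in medium or pilot full-thickness tissue, where IL-8 doesn't seem to rise consistently.

Then I'll rerun all four flavours at identical total saliva, measuring nicotine in any strengthened extract, and rank by extract divided by matched blank. Nobody should drop cinnamon until that ranking holds across donors, with a working inflammatory positive control.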